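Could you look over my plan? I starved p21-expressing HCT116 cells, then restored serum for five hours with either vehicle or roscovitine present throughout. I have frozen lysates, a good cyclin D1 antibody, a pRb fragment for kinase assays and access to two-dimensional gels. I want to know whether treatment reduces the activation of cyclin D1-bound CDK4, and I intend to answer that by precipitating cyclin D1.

A hasty reading of cyclin D1 precipitates can miss real inhibition when the drug is palbociclib, which apparently leaves active CDK4 free of p21, so that the decrease shows in p21 precipitates instead. Your cells, however, received roscovitine throughout stimulation. Sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in cyclin precipitates too, so your plan is suitable.

Precipitate cyclin D1 from both lysates. Divide the most acidic, T172-phosphorylated CDK4 spot by total CDK4, and divide kinase activity by recovered CDK4. Compare both values with vehicle, and report recovery alongside them.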